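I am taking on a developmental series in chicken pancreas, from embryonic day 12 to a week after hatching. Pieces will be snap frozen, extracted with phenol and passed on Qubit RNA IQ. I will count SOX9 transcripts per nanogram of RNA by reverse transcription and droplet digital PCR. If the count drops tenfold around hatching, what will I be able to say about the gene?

Small differences in PCR efficiency would normally be the first worry, but endpoint droplet counting is fairly tolerant of them. The weaker link is that the specimens may grow more self-destructive along the series, while I vouch for them with a number that doesn't directly measure breakage. Any counting method misses targets that have been cut, so undetected damage becomes an apparent decline.

Here the exocrine pancreas is filling with digestive enzymes as the bird prepares to feed. If older tissue gives more fragmented RNA, fewer droplets will light up, and I could credit development with a loss that occurred in my tube.

I don't know that this happens in chickens. But IQ can remain respectable in RNA that electrophoresis shows to be wrecked and that amplifies poorly. Neonatal pig islets are the warning case, with RNA presumed degraded on culture days 0 and 1 whatever the dye says. An unvalidated IQ would leave my drop uninterpretable.

I will get TapeStation traces at every age before making cDNA, and look for comparable integrity numbers, preferably 7 or higher. I will also see whether reference-gene counts fall with integrity at equal input. If the older samples score below 5, I will recollect them. Only with sound RNA throughout will I say that SOX9 makes up less of the pancreatic RNA after hatching.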